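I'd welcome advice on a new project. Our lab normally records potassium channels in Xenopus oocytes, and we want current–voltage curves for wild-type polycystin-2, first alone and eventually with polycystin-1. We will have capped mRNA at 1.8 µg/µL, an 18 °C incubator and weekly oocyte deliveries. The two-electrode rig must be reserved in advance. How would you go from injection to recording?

You are bringing an unfamiliar protein into a routine built around cooperative ones, and the waiting time tends to get carried over unexamined. Whatever is merely slower then gets written off as inactive. Bacteriologists meet this with sulfonamides, under which resistant mutants grow so sluggishly that the standard two-day inspection finds no colonies.

Your version of that empty plate would be a recording two or three days after injection. Even 90 ng of wild-type mRNA gives no detectable current through day 5, possibly because delivery to the surface is slow. You could easily decide that it cannot work alone.

Inject 50 nL, which is 90 ng, and reserve the rig for day 7. That is a working time from limited evidence, so prepare plenty of spares and compare 30, 60, 90 and 120 ng in the first batch. Record in buffered 100 mM NaCl without added calcium, alongside water-injected cells of equal age. Co-injecting dominant-negative D643K at 1:1 should suppress the current.

Someone will suggest the more active F604P mutant. Polycystin-1 can decrease its inward current while increasing that of wild type, so stay with wild type and allow the full week.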